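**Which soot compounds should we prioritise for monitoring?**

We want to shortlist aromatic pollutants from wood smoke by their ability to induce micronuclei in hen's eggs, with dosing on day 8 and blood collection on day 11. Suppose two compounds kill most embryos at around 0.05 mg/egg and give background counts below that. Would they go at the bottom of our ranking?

**Best answer:** They could still be genotoxic. Benzo[a]pyrene, itself a combustion product, gives that same pattern on day 8. Eggs can take about ten times more on day 9, and micronuclei then rise clearly, though the evidence is slim and may not extend to your aromatics.

For any negative with strong toxicity below roughly 1 mg/egg, repeat range-finding on day 9, up to the highest dose leaving at least 40% viable. Dose once that day and sample on day 11. Leave both compounds unranked until you have those counts.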